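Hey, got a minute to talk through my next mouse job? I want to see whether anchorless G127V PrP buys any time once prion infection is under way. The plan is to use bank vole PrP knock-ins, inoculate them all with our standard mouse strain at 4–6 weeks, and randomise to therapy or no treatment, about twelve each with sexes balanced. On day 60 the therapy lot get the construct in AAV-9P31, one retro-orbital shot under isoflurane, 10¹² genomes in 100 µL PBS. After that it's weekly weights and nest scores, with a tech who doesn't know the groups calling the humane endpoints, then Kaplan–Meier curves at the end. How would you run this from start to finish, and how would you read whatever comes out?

The first thing I'd check is the clock. Mouse prions in vole PrP knock-ins should take very roughly 150–200 days, though confirm that for your colony. AAV expression builds over two to three weeks, so you'd have cover from about day 80, with months to spare, and episomes persist in neurons. Your dose is roughly 4 × 10¹³ genomes/kg, reasonable for this brain-penetrant capsid, and 100 µL suits the route.

Could the vector or an immune response shift survival by itself? It would need to move it by weeks to mislead you. The mice should largely tolerate a near-self PrP, and capsid inflammation mostly fades long before onset, so that's unlikely. A control vector would tighten attribution in a follow-up.

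I'd run it as planned. Use one inoculum batch, randomise within sex, mix treatments across cages, and fix endpoint and censoring rules beforehand. Compare survival by log-rank, and collect brains for construct expression, protease-resistant PrP and histology. Assuming a standard deviation of roughly 10–15 days, twelve per group detects about 12–18 days. A delay, backed by later weight loss and nesting decline, means the treatment buys time in established infection. Overlapping curves with good expression mean no substantial benefit at this dose and timing, whereas poor expression means delivery failed.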